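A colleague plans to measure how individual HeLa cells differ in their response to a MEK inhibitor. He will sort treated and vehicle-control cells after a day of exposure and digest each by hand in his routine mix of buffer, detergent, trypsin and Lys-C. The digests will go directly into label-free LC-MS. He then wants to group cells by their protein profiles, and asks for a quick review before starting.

Each profile is assembled from the peptides that a search recognizes in one cell's digest. Disulfide-linked peptides aren't recognized, so manual single HeLa preparations like his lose their cysteine peptides before any grouping begins.

He should include 250 µM dithiothreitol (DTT) in the mix and continue to skip alkylation. After digestion, he should acidify (1 µL of 1.5% formic acid for about 4 µL), chill and inject. The search must treat cysteine as unmodified, with fixed carbamidomethylation disabled.

Can he count on an improvement? The dependable part is that DTT breaks disulfides and makes cysteine peptides detectable in this kind of digest. The overall gain is about a fifth in precursors and less in proteins, but results vary by laboratory, so he should measure his own. That takes one plate of similarly sized control cells with and without DTT, injected in random order and searched without matching between runs, to compare cysteine precursors, total precursors and proteins. I recommend going ahead with DTT in both the inhibitor and vehicle groups.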